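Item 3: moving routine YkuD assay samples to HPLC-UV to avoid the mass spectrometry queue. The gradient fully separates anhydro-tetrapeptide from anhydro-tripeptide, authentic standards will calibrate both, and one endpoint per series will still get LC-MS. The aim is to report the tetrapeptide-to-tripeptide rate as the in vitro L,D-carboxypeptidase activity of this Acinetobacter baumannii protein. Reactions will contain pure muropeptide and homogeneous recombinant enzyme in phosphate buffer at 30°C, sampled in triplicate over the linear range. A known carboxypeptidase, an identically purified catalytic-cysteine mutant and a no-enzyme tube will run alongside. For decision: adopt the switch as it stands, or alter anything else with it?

The UV detector will give absorbance at two retention times. Getting from there to L,D-carboxypeptidase activity requires that the peaks be the right compounds, that their areas convert to amounts, and that the tripeptide arise from this protein removing the terminal D-alanine.

Full separation and authentic standards support the first two steps, including the difference in absorbance between the peptides. Losing routine mass information would matter in a sacculus digest, where many species can co-elute, but these reactions contain one pure muropeptide, and each series retains an LC-MS endpoint to confirm identity.

The more interesting risk is that YkuD proteins are often L,D-transpeptidases, whose acyl-enzyme intermediate can be attacked by an amine instead of water. Substrate loss or D-alanine release would not distinguish those routes. This assay, however, measures the tripeptide itself. Cross-linking would give a dimer, and exchange would give a modified tetrapeptide, for which phosphate buffer supplies no free amino acid acceptor. A dimer might in principle form and then be cleaved to tripeptide, but sampling in the linear range makes a substantial indirect contribution unlikely, and accumulated dimer would be visible in the LC-MS endpoint. None of this is made worse by changing the detector.

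As for attribution, a trace of a host carboxypeptidase could survive even in an apparently homogeneous preparation, but it should then also appear in the identically purified cysteine mutant. The no-enzyme tube covers spontaneous breakdown and tripeptide in the starting material, while the known carboxypeptidase shows that conversion can be detected if the test protein is inactive. Triplicate time courses support a rate under the stated conditions.

One could still ask whether hydrolysis is the protein's main job in Acinetobacter, where it meets polymeric peptidoglycan and plenty of acceptors. The proposed claim is limited to in vitro activity, so it does not depend on the answer. The switch should be adopted as it stands.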